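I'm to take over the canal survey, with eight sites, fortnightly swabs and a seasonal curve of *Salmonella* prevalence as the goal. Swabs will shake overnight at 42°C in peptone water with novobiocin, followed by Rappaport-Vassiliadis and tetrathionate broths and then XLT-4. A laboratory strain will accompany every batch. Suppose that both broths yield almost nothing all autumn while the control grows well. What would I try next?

My first impulse would be more swabs. But every result would still hang on one assumption, that wild cells grow in these broths as my control does. Checks built on a single premise can't tell me when the premise is false. I'm reminded of neural networks trained on artificial sums of dye signals. They pass tests on more artificial sums, yet can badly misjudge real mixtures, probably because real spectra differ slightly.

My well-fed control is the artificial sum. Canal cells, possibly stressed by the water, might fail in both broths while it thrives. Since broth recovery can drop for months, I could end up reporting an autumn disappearance that happened in my tubes.

The thing to try is streaking the pre-enrichment itself onto XLT-4. That can recover surface-water *Salmonella* missed by both broths, so I can't call a swab negative on their word alone. In fact, I should start at the outset, since adding a route in autumn would distort the curve. I'll streak on transfer day alongside the broths, incubate at 37°C, read at 24 and 48 hours, and confirm suspects by PCR. Any confirmed isolate makes a positive. Each month I'll calculate the share of positives that both broths missed, and see whether the dip survives their inclusion.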